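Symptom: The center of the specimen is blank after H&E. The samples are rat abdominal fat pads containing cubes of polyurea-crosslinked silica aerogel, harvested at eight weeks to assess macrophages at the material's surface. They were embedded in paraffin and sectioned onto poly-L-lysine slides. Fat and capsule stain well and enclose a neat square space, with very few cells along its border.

The cube's slice most likely floated away early in staining, possibly taking surface cells along. This aerogel tolerates embedding and microtomy but adheres poorly to poly-L-lysine, silane and Superfrost slides. Put fresh sections on egg albumin-coated glass, which can retain it all the way to the coverslip. Because that advice rests on little evidence, check one slide before dewaxing and after mounting, then stain the rest. If you cannot recut, record the square and its disturbed border as not assessable, without inferring resorption or a mild response.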